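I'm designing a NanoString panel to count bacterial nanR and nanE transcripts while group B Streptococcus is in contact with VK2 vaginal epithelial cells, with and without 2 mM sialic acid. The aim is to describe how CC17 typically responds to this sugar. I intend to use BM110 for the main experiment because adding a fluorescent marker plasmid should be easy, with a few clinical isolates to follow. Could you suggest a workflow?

Change the main strain before you commit to the panel. BM110 is easy to label because it has no SagCOH1II, the restriction-modification system that shuts out foreign plasmids in roughly 90% of CC17 isolates. Methylation by that system also increases nanR mRNA, leaving BM110 below most of its lineage. Counting transcripts directly will preserve that bias.

Your conditions make the choice especially relevant. COH1 with the system deleted expresses less nanE during VK2 infection when 2 mM sialic acid is present, although it matches its parent without the sugar. Whether BM110 behaves the same way is unsettled, but agreement in a pilot without sialic acid would not justify using it.

1. Determine SagCOH1II carriage in every strain by PCR or from assemblies. Use COH1 to show that the screen detects it.
2. Treat genomic DNA with Cfr13I at 37°C for 1 h, and run it on a gel beside untreated DNA. SagCOH1II methylation protects against digestion. Include BM110 DNA, which is cut, to show that the enzyme works.
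3. Assign COH1 to the main experiment. Include clinical carriers, and keep BM110 and any other noncarriers as a separate comparison group.
4. Grow the inocula to the same OD600 and add equal doses to VK2 cells, with and without sialic acid. Use independent cultures as replicates and sample at the same time point.
5. Add a gyrA probe to the panel, and include uninfected cells to assess background. Divide the background-corrected nanR and nanE counts by those for gyrA.
6. Compare carriers with noncarriers in each condition. Report normalized levels as well as responses to the sugar, since fold changes alone can conceal different starting levels.

Expect COH1 to transform about a thousandfold less efficiently with plasmid from E. coli. Transcript counting needs no marker plasmid, so run the main experiment with unlabeled COH1.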